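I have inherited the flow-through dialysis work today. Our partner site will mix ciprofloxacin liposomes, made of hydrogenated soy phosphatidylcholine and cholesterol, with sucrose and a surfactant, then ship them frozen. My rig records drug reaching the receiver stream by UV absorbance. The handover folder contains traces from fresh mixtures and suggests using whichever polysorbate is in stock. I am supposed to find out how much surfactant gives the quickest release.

I need to settle the surfactant before anything ships. Polysorbate 80 clumps this lipid on freezing even with sucrose present, whereas polysorbate 20 and Brij 30 are compatible. Nobody knows why, so chemical resemblance is no guide. I will request pilot vials with 0, 0.05, 0.1 and 0.2% polysorbate 20, at 12.5 mg/mL drug and 90 mg/mL sucrose, plus unfrozen counterparts. Any with deposits or rising turbidity during the half hour after thawing are out.

Next, what would a steep trace mean? Drug that is already free takes time to cross the dialysis membrane, so a burst could pass for quicker release. I must measure that percentage, B, separately in each freshly thawed vial.

Then I can compare each curve with B + (1 − B/100) × F(t), where F(t) is percent release from the frozen surfactant-free control, allowing for membrane lag using plain drug solution. Agreement would mean only the burst changed. I expect the remainder, now crystallized, to release about half as fast as unfrozen material, though the evidence is thin. If we need speed throughout, I should request unfrozen shipments.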